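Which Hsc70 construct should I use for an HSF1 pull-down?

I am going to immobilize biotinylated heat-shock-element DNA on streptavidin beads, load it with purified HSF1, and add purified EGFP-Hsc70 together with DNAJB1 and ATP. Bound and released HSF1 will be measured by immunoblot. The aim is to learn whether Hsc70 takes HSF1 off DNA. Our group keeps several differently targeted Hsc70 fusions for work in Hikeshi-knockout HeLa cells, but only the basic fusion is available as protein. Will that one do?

Everything in your reaction is purified and shares one compartment, so the basic fusion needs no targeting signal.

The choice does matter in your group's knockout cells. When unstressed HeLa cells lack Hikeshi, Hsc70 needs an alternative way into the nucleus to suppress an HSF1 luciferase reporter. There, the basic EGFP fusion sends the signal up and a nuclear-targeted one sends it well down. On beads, no membrane separates the chaperone from HSF1, and your blot does not depend on the folding of luciferase. A standard pull-down will answer the question.

1. Coat the beads with your DNA, block them, and wash off the excess. Prepare another batch with unrelated DNA to measure nonspecific sticking.

2. Load HSF1 in its DNA-binding, trimeric form. Wash away unbound protein and split the slurry evenly, so that every reaction starts with the same amount.

3. Add a range of EGFP-Hsc70 concentrations with fixed DNAJB1 and ATP, in buffer containing magnesium and potassium. Match volumes and storage buffer across tubes.

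4. Set up controls with buffer only, with DNAJB1 and ATP but no Hsc70, and with both chaperones but no ATP. Include EGFP alone if you can obtain it.

5. Mix gently for a fixed time at a constant temperature. Collect the beads and save each supernatant.

6. Wash all beads briefly and identically, then elute in SDS sample buffer.

7. Blot equal proportions of eluate and supernatant for HSF1, staying within the linear range of detection.

8. Calculate the released fraction as supernatant signal divided by the sum of supernatant and bead signals. Check that the sum is similar between tubes, and repeat the experiment independently.

Go ahead with the protein in your freezer. If HSF1 moves into the supernatant with increasing dose, beyond the release in your controls, conclude that Hsc70 displaces it from DNA in this system.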